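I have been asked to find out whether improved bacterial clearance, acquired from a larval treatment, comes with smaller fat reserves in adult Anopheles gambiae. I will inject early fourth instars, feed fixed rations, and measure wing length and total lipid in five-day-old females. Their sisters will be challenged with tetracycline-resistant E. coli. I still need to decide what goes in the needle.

The whole comparison depends on creating a state that is still there long after I induce it. My instinct is to use something that the animal soon eliminates, so that it cannot confuse the measurement. But a state that needs continual stimulation may disappear along with the stimulus.

That instinct would have me inject dead bacteria, to avoid an infection consuming nutrients. I would then be measuring lipid in females with no improved clearance, and normal reserves could be misread as protection at no cost.

Heat-killed E. coli given to these larvae provides essentially no adult protection. Live E. coli lowers female loads by about 60%, as do undegradable beads, so the stimulus probably has to remain through metamorphosis. What any of them does to fat is still my open question.

I'll use about 34,000 live, tetracycline-sensitive E. coli in 69 nL, verified by plating. A second group will get 1 µm carboxylate-modified microspheres at 0.2% solids in PBS, which should help separate the cost of prolonged stimulation from that of infection. Untreated, LB and heat-killed groups will complete the set. Before interpreting any lipid values, I'll confirm protection in the sisters on tetracycline plates and check unchallenged females for carryover on plain agar.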